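A small upward blip appears when the bicarbonate uptake blocker S0859 is added to airway cells, just when their electrical current ought to fall. The drug probably opens chloride channels as well, and the opposing responses make its early inhibition look weaker than it is.

In honey testing, the error runs the other way. Catalase is added to destroy peroxide, but can also blunt another antibacterial substance, methylglyoxal, so peroxide gets too much credit. Each tool alters two things while the experimenter counts one.

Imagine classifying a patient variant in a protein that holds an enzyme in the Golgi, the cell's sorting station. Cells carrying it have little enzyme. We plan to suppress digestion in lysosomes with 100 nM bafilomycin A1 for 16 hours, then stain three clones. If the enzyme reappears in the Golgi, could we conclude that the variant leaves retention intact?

That inference assumes the treatment has no influence of its own on staying put. A second action could supply the very behaviour being tested.

Bafilomycin's target, an acid pump, also serves the Golgi. Long treatment can rescue an enzyme there, apparently by blocking departure. As with the blip, the expected signal is masked, and as with peroxide, something gets undeserved credit: a faulty retention protein could pass as functional.

Instead, omit bafilomycin and purify lysosomes from normal and variant cells. Blot for the enzyme and its fragments, which staining may miss. Because digestion can leave almost nothing to find, compare untreated cells with cells given the protease inhibitors E64d, leupeptin and pepstatin A for 24 hours.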